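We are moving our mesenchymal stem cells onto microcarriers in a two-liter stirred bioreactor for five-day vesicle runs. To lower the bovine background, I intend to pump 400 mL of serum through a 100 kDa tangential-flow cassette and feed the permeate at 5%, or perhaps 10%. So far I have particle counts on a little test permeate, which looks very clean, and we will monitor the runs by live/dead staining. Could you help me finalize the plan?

Replace the cassette step with polyethylene glycol precipitation. That membrane strips most serum protein, growth factors included, so even 10% permeate can slow growth while live/dead staining looks normal. Precipitation removes a similar share of particles and keeps about half the protein.

Stir 100 mL of sterile 50% w/v PEG 6000 into your 400 mL, chill overnight at 4°C, and spin at 1,500 × g for 30 minutes. Feed the sterile-filtered supernatant at 5%. Validation is limited, so first compare five-day cell counts in small spinners against an equivalent 4% untreated serum.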